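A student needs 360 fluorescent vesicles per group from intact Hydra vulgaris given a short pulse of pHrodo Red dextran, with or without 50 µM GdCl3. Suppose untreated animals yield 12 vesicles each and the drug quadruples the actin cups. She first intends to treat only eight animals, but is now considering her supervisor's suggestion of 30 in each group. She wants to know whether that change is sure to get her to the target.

**Question 1. What goes wrong if she keeps to eight treated animals?**

She risks a large shortfall. Eight assumes that four times the cups means four times the vesicles. In intact Hydra vulgaris, however, GdCl3 can markedly increase cups without a detectable rise in vesicles labeled by a short pHrodo pulse. At the control yield, eight animals supply 96 vesicles, roughly a quarter of her target. The reason for the mismatch has not been established. The additional cups may stall or abort, or they may make vesicles that the dye does not yet reveal.

**Question 2. Are 30 treated animals sure to be enough?**

No. Thirty is the right starting number, since 360 / 12 = 30, but it borrows the control yield, and a treatment could raise or lower that yield. An increase too small to detect and a modest decrease are both possible. Animals also vary, and 30 leaves no margin. Only a measurement of cargo in treated animals tells her what they supply.

**Question 3. How should she settle the number?**

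She should incubate pilot animals for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3. Next she washes them in Hydra medium, anesthetizes them in 2% urethane and images at once, because urethane is cytotoxic. She counts puncta in the same way in both groups, repeats the pilot, and divides 360 by the treated yield per animal.

Those counts cannot distinguish failed closure from failed detection. Should that matter, she can give the drug first, pulse both groups with pH-insensitive dextran, and score cups, vesicles and total internalized signal after washing and after a short chase. A gain seen only that way would make tracer or timing the first thing to try changing.

She should plan on 30 per group, add animals if the treated yield is lower, and use fewer only after a repeatable gain.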